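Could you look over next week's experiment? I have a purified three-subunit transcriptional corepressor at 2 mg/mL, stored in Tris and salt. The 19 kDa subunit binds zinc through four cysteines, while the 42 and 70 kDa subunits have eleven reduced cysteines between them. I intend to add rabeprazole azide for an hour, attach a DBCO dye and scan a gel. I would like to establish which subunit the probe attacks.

Those eleven reduced cysteines are what catch my eye. Your probe binds as a disulfide, and any of them that are exposed could pull it off the zinc site. Over an hour, plus the click reaction, a larger subunit could light up while the real target dwindles to a smear. A blocker added afterwards cannot send the label back.

Run the reaction in N-ethylmaleimide (NEM) from its first moment, and cut it to minutes. Free thiols get capped, but zinc ligands largely survive and still capture probe, apparently because it is activated at the metal.

1. Thaw an aliquot on ice and dilute it tenfold into 50 mM Tris, 150 mM NaCl, pH 7.5. Keep out DTT, TCEP and chelators.
2. Make NEM fresh in this buffer, and plan four reactions at final concentrations of 0, 1, 10 and 50 mM. The improvement has not been established broadly, so this series is your own test of it.
3. Add NEM and azide probe simultaneously, with the probe at 2 µM final. Allow 10 minutes at room temperature.
4. Start the copper-free click reaction at once, with the NEM still present, and then run a non-reducing gel.
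5. Take forward the smallest NEM concentration that yields a tight band on one subunit.
6. Measure intact masses after NEM alone. Divide each increase by 125 Da and compare it with that chain's number of non-coordinating cysteines. Extra additions on the 19 kDa chain suggest that its site is being alkylated, so lower the dose.
7. Run negative controls with the non-activatable thioether probe or with protein pretreated with 2.5 mM EDTA plus 1% SDS. Both should be dark. EDTA by itself does little, and NEM is not a negative control.

Use the result to name the subunit. Avoid converting brightness into a fraction modified, because a large excess of NEM can destroy some of the sites.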